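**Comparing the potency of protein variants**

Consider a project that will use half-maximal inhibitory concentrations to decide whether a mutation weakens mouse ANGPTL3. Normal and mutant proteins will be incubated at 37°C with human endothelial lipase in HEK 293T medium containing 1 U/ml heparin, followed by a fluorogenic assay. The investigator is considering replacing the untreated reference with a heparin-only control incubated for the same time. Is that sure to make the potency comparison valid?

No. The new control is necessary, because heparin can accelerate the enzyme's decay, and an untreated reference would assign that loss to ANGPTL3. However, 1 U/ml heparin also blocks ANGPTL3 inhibition, which no normalization can undo. Both curves could be flat whatever the mutation does.

The investigator should harvest in 0.1 U/ml heparin and dilute until all wells contain 0.008 U/ml. Potencies should then be fitted from 1 − (activity with ANGPTL3 / activity without), using controls that share the samples' heparin and incubation time.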